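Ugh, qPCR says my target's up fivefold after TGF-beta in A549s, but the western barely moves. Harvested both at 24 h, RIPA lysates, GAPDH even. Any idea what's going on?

My first bet is timing. A stable protein with a large existing pool can lag well behind its mRNA, and many TGF-beta responses in A549s are clearer at 48 to 72 hours. Run 24, 48 and 72 hours with matched untreated wells, typically using 2 to 5 ng/mL in low serum.

If your target is secreted or deposited in matrix, as PAI-1, collagen and fibronectin are, suspect that first instead. Blot concentrated serum-free medium, and scrape a parallel well straight into hot SDS sample buffer to recover what RIPA leaves behind.

The blot could also be hiding the change through saturation or a nonspecific band. The quickest check is to run 5, 10 and 20 µg of your existing lysates, with Ponceau for loading, since GAPDH saturates easily. If the signal doesn't track the load, use less protein or a shorter exposure. A knockdown lysate will tell you whether the band is really yours. If you see several bands, measure each separately, since one may rise while a stronger, equally specific one stays flat. Evidence for this is mixed and it may not apply to your target, so confirm any rise with fresh samples and a second antibody.

Glance at the raw Cts too, because a shifting reference gene can inflate the fold change, and a target still above 30 may yield little detectable protein.

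If all that checks out and the protein stays flat, try 10 µM MG132 for the last four hours, with and without TGF-beta. A difference that appears only then suggests rapid turnover is masking the induction.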